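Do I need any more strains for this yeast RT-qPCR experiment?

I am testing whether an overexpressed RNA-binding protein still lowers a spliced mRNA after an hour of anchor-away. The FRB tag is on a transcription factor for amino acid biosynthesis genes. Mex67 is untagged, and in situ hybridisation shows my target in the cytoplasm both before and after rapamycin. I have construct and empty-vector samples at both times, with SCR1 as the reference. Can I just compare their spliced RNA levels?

Mature mRNA levels reflect production and decay. When export is blocked, the nuclear exosome can deplete retained transcripts even in controls and hide repression, which is the reason to consider deleting RRP6. You are anchoring a transcription factor, and your message still reaches the cytoplasm, so that reason does not apply.

Keep your strains. Calculate 1 − S(construct)/S(empty vector) at each time, where S is spliced RNA normalised to SCR1. Labs report mixed results on that masking anyway, so simply check, as always, that your control amplifies within the quantitative range.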